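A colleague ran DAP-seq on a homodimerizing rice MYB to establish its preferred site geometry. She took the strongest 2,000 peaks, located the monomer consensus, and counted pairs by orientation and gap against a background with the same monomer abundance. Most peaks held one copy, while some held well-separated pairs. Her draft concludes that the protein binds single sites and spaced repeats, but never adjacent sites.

Data like these arise when a protein captures genomic fragments and software then labels only the stretches resembling a supplied consensus. A fragment with one label may have bound a monomer. It may also have bound a tight dimer whose second half prefers quite different bases. Her background is appropriate, but the count cannot distinguish these cases, so "never" is unsupported.

She should learn motifs across the full dimeric site, leaving both halves unconstrained. Ordinary discovery on 2,000 peaks will probably miss such long patterns. High-throughput SELEX with full-length protein and long random inserts is the demonstrated route, with matrices built from enriched seeds and their single-mismatch neighbors.

Each candidate should be scanned against real and shuffled peaks, starting at p = 0.00001. She should then rewrite the informative positions of any divergent half and check that most matches disappear. A gel shift alongside a single-site probe would confirm dimer binding.

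Drastic changes are thinly documented, and her protein may have none. Until she checks, the draft should call adjacent sites unresolved.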